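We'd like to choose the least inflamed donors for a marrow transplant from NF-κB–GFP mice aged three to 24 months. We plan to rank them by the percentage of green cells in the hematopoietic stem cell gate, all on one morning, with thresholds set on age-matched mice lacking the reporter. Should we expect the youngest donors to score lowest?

Autofluorescence in old cells is the usual worry, but your age-matched controls cover it. I'm more concerned that you are reading ongoing activity from what remains in a pool, since that also depends on how quickly things leave. Cultured goblet cells from the eye still stain for mucin after its transcript disappears, possibly because stores linger.

Your green cells may linger in young donors and differentiate out of the gate in old ones, whose weak chronic activity may also go unseen. Those explanations are unproven, but old mice can score lowest while signaling most, so you could pick exactly the wrong donors.

Rank them on fresh stem cells' Il6 mRNA and surface IL-6R and TLR4, backed by phospho-p65 in pooled stem and progenitor cells. Give GFP no weight until you have checked, in young and old, its induction by LPS plus Pam3CSK4 and how well green cells replate against non-green ones.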